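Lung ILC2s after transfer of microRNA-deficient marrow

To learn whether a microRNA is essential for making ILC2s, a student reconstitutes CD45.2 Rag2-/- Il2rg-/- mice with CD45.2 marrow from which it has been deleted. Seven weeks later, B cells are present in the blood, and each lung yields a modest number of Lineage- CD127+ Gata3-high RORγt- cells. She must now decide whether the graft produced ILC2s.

This phenotype cannot prove donor origin, because the recipients' own lungs may contain a few matching cells. Those cells lack ST2 and CD25, so she should demand both markers. Laboratories differ in whether they detect this background, and she must check her colony by staining identically conditioned, untransplanted mice in parallel. The ST2+ CD25+ gate should be almost empty in them and well populated after wild-type transfer. Mutant counts clearly above that baseline indicate donor ILC2s. Cells with high Gata3 alone stay unassigned until genotyping or a donor label identifies them.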